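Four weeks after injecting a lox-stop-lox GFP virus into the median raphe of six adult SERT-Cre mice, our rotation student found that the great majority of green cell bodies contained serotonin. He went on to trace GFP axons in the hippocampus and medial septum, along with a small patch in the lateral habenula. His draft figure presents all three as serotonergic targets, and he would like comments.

Each of the three targets needs its own confirmation. This vector can leak into neurons without Cre, and up to about a tenth of labeled ascending axons may be non-serotonergic even when the injection site looks good. If those converge, they could produce the habenular patch. He should triple-label each region for GFP, serotonin and the serotonin transporter, then follow individual green axons through confocal stacks. A field stays in the figure only if serotonin or transporter staining tracks those axons across consecutive planes. Fibers showing neither should be reported separately as unconfirmed.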